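Sixteen residues, forming one helix, can separate feeble binding from strong binding in a beta-spectrin fragment. Fragments that keep the helix perform poorly in yeast interaction tests, probably because it covers the binding site. More generally, a panel of constructs can fail together because of something that they all still contain.

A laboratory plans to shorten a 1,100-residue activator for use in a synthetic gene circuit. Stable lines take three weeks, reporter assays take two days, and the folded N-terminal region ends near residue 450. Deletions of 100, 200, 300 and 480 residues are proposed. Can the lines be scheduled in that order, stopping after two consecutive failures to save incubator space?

The stopping rule assumes that activity only falls as more is removed. Wherever retained material can interfere, that assumption is unsafe. The first three constructs each keep a broken portion of the fold, which might suppress activity much as the helix does. The rule could thus cancel the smallest working activator before it is built.

Inactive nested truncations, even abundant ones, do not show that a region is needed, because function can reappear when all of it is gone. Put the 480-residue deletion in the first batch, adding endpoints near 460 and 500 because the boundary is uncertain. Run wild-type and null lines alongside, and assay even constructs that localize abnormally. Reserve time to confirm any recovery in independent lines, and judge whether its strength, which may be well below wild type, suffices for the circuit.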